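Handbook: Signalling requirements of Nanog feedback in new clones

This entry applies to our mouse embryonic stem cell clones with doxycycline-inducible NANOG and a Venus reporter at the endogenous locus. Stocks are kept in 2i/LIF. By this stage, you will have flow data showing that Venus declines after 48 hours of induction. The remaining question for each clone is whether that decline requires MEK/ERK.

1. Passage cells at least twice in serum/LIF with 1 µM PD0325901 alone. This is the essential test, because it sustains ERK suppression. In 2i, CHIR99021 allows pERK to recover from approximately 8 hours after feeding, even without doxycycline.

2. Maintain parallel cultures with no inhibitor, 3 µM CHIR, both inhibitors, and stock medium. These separate the effects of each drug.

3. Blot pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding on both days, keeping PD and 2i on one membrane. Laboratories disagree about the recovery, so verify it locally.

4. Confirm NANOG induction in each medium, because poor induction can mimic lost feedback.

5. Score repression as 1 − (induced/uninduced) within each medium, because baselines differ. Use background-subtracted Venus medians from at least three biological replicates.

6. Record dependence if repression disappears in PD alone but persists where pERK recovers, which is the expected pattern. Independence requires repression during uninterrupted suppression.

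7. Corroborate with 2 µM SU5402 without CHIR, which blocks the pathway upstream at the FGF receptor.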